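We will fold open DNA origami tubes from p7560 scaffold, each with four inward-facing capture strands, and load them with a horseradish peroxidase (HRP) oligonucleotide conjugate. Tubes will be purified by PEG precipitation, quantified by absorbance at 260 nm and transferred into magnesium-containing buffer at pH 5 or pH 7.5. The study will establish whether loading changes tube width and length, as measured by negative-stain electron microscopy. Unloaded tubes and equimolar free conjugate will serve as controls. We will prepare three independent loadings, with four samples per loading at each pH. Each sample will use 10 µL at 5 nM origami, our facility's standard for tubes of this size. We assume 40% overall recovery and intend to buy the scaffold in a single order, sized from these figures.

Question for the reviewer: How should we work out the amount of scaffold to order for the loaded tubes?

Each tube contains one scaffold molecule, so the order follows directly from the number of tubes needed. Three loadings, with four samples at each of two pH values, give 24 samples. Each holds 10 µL at 5 nM, or 50 fmol, making 1.2 pmol of loaded tubes in total. At 40% recovery, that requires 3 pmol of scaffold going into folding.

The four capture strands affect how much conjugate is needed, but they do not multiply the scaffold requirement. Nor should bound HRP appreciably distort the concentration measurement, because four enzymes and their short oligonucleotides absorb very little at 260 nm beside roughly 15,000 nucleotides of origami. Losses during PEG precipitation and buffer transfer are real, but the recovery is stated as an overall figure, so adding separate allowances would count them twice.

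The estimate would be too low if the measurement needed more material than the samples supply. Here the readout is the width and length of individual particles, a negative-stain grid takes only a few microlitres, and 5 nM is already the facility's standard for tubes of this size. I therefore expect each sample to be sufficient. The recovery is the least certain input, since it is assumed, but 40% is a reasonable planning figure for this workflow.

For a supplier selling by mass, the relevant molecular weight is that of the single-stranded scaffold. At about 309 g/mol per nucleotide, 7,560 nucleotides come to roughly 2.3 million g/mol, so 3 pmol is about 7 µg.

I am confident that the proposed way of sizing the order is sound. Allow 3 pmol for the loaded tubes, equivalent to 30 µL of a 100 nM stock, add the unloaded controls by the same arithmetic, and buy the smallest pack that covers the total.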